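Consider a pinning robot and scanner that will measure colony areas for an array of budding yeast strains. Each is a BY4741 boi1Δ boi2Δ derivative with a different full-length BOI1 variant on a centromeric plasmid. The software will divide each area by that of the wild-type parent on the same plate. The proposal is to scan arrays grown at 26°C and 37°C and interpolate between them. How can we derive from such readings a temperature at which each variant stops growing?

A colony's area reflects both the damage that heat does to a mutant protein and the cell's responses to that heat, so it need not shrink steadily as temperature rises.

Define R(T) as mutant area divided by parent area at temperature T. If R could only fall with increasing T, then R(26) ≥ R(35) ≥ R(37). Good growth at 37°C would imply good growth at 35°C, and two arrays would suffice to clear a variant.

In this yeast system, that premise is false. Some full-length BOI1 mutants grow on plates at 26°C, fail at 35°C and grow quite well at 37°C. For them, R is high, then low, then high again. Interpolation between the endpoints erases the dip, however precise the scanner is.

It follows that R(35) must be measured. Pin a separate array for 35°C, verify the incubator temperature and scan after two days. Confirm candidates with identical serial dilutions beside the parent on matched plates at 35°C and 37°C.

Assign each variant only a temperature at which it was observed to fail, and run the array at 35°C by default.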